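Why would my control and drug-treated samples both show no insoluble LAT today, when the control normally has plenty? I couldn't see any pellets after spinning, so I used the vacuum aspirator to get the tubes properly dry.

You most likely aspirated the pellets. Detergent-insoluble pellets are often invisible and loosely attached, and drying the tubes by vacuum could remove them from both samples. Today's result therefore says nothing about the drug.

To check, stain the membrane for total protein or probe for flotillin. Empty pellet lanes fit physical loss. If other insoluble proteins are present and LAT is in the supernatant, suspect warm extraction or excess detergent, and repeat on ice with fresh buffer. No LAT even in the input points to the blot.

Next time, spin with the hinges facing outward and pipette from the opposite side, leaving 10 to 20 µL in every tube. The pellets needn't be dry, so add SDS sample buffer directly, and keep the supernatants until you've seen the blot.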